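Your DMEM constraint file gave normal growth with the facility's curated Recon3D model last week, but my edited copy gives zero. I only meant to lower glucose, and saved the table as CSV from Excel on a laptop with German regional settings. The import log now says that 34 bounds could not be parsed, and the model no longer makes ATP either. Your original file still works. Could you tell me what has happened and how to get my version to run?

Excel has almost certainly changed the number format. German settings use decimal commas and semicolons between columns, so a bound such as -0.5 can end up as -0,5, which the importer cannot read. Saving rewrites the whole table, and the 34 failures are probably the bounds with decimals. If those uptakes were left closed, the model is starved, which explains losing both growth and ATP.

To confirm, open both files in a plain text editor and compare a few rows named in the log. The safest fix is then to start again:

- Make a fresh copy of the working original and open it in the text editor.
- Change only the glucose lower bound, using a decimal point. Uptake is normally negative, so going from -1 to -0.5 halves the allowed uptake.
- Reload the model before importing, so that no bounds linger from the failed attempt.
- Check that the log shows no parsing errors and that glucose is the only bound that differs from the original.

Avoid replacing every comma in the damaged file, as that can break separators or names. Excel may also have read points as thousands separators, turning -1.125 into -1125, or converted some values to dates. The inflated numbers would load without any warning.

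If you prefer Excel, go to File, Options, Advanced in the Windows version, untick "Use system separators", and set the decimal separator to a point and the thousands separator to a comma. Import the original through Data, From Text/CSV with an English locale, and check the saved file's column separators before using it.

Should a clean import still give zero growth, put the original glucose value back in that same file. If growth returns, your new limit is too low or has the wrong sign, so lower it in steps. It is also worth making the importer stop on any unreadable bound.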